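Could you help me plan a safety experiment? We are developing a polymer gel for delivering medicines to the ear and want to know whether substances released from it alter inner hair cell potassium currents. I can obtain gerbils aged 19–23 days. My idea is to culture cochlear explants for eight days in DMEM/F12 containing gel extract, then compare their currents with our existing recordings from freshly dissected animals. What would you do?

That comparison could condemn a harmless gel. The cells should remain recordable for eight days, but ordinary medium alone abolishes fast BK current by about day 5 and brings back the immature inward rectifier I_K1, roughly 100 pA by day 8. Millimolar calcium closes most resting transducer channels, removing a depolarisation that maintains maturity.

1. Keep apical explants at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% serum and ampicillin.
2. Most importantly, test extract and vehicle in medium buffered to about 40 µM free calcium with roughly 2.2 mM HEDTA. Check the level with extract present. This preserves more BK current than depolarising with 40 mM potassium does.
3. Include acute tissue and ordinary-medium controls, and record all cultured groups on matching days, such as days 4 and 8.
4. Measure BK near −25 mV, 0.7–1 ms after stepping from −84 mV. Subtract this early current from the current at about 160 ms, at the same voltage, to obtain the slow delayed rectifier.
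5. Measure KCNQ4 current as peak minus steady deactivating inward current at −124 mV. Its loss in explants remains unconfirmed.
6. Identify I_K1 with hyperpolarising steps from −64 mV, looking for activation and inward rectification. Avoid fitting leak at very negative voltages, which subtracts real current. Do not judge maturity by resting potential, which may barely change.
7. Add a low-calcium group with 50 µM d-tubocurarine to block transduction. Expect BK loss like that in ordinary medium, with I_K1 appearing by day 4 and reaching a highly variable 400 pA or so by day 8. If your extract behaves similarly, it may be acting indirectly through transduction.

These timings and amplitudes come from few cells, so confirm them in your controls. Do not assume that basal cells, outer hair cells or older tissue will survive equally well.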